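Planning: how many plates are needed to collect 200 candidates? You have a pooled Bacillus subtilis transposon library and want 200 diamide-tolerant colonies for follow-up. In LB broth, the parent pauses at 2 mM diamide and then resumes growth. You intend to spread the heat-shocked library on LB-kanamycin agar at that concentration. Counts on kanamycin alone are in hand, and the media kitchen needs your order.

Find the dose on agar before ordering, because at 2 mM any number of plates may yield nothing. A broth culture probably recovers by collectively consuming diamide, whereas diffusion keeps resupplying it to a lone cell on agar.

1. Pour fresh LB-kanamycin plates with 0, 50, 100, 200, 300 and 400 µM diamide.
2. Spread the library with the intended heat shock and inoculum, and incubate at 37 °C.
3. Choose the dose giving discrete colonies without satellites at 40 hours. Expect about 200 µM, with little margin: half may admit poorly tolerant satellites, and double may prevent all growth. This guidance rests on one strain, so let your pilot decide.
4. If only the diamide-free control grows, lower the dose. Waiting longer invites spontaneous mutants.
5. Calculate plates needed = 200 ÷ mean colonies per plate at the chosen dose.

Your kanamycin counts give cells screened = CFU/mL × mL per plate × number of plates, an upper bound on independent insertions. Budget for retesting every candidate in broth, since most will behave like the parent.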